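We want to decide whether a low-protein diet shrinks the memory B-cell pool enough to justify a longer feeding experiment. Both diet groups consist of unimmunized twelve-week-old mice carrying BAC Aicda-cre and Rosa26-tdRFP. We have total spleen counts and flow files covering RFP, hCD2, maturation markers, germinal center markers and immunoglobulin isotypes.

Let b be the fraction of cells labeled during development, measured at the transitional T2 stage. They remain labeled after maturing beyond CD93 exclusion. If labeled memory makes up m of mature non-germinal-center cells, stable labeling and equal survival give a labeled fraction f = m + (1 − m)b. For small m, development therefore explains roughly b/f of the label, potentially most of it. Diet could thus shift f without changing memory. Calculate b/f in every mouse, since reports of this background conflict. Base the decision on absolute counts of labeled, hCD2⁻, class-switched non-germinal-center cells, acknowledging the omitted unswitched memory.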